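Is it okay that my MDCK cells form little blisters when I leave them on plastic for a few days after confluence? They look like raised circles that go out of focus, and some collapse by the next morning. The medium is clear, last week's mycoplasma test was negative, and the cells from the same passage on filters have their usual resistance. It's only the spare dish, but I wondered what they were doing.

Yes, that's fine. Those are domes, and they're a classic behaviour of healthy, confluent MDCK cells on plastic.

Once the cells have polarised and sealed their tight junctions, they pump sodium and other solutes from the apical to the basolateral side, and water follows. The fluid can't escape through the plastic, so it lifts a patch of monolayer off the dish, which is why the top goes out of focus. Eventually a junction leaks or the sheet briefly ruptures, the fluid drains, and the dome settles. It often reseals and rises again. You don't normally see this on filters because the fluid passes through the pores into the lower chamber.

If you'd like a closer look, focus slowly upwards from the surrounding monolayer. You should find a continuous cobblestone roof of cells over a clear space. A phase contrast time-lapse with a frame every five to ten minutes overnight will show them filling and collapsing, and makes a nice demonstration of epithelial transport for students. The number of domes varies with the strain, time since confluence and feeding, so don't read much into differences between dishes.

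To keep the spare going, change the medium every two days or so, pipetting gently against the wall because the raised patches tear easily. For routine passaging, I'd use a culture split at about 70 to 90% confluence, since repeatedly leaving cells overgrown can gradually change the line's behaviour.

If you do need this dish as a backup, expect it to be stubborn to trypsinise. Rinse twice with calcium- and magnesium-free PBS, leaving the second rinse on for five to ten minutes to loosen the junctions, then use trypsin-EDTA at 37 °C until the cells release. Give them a passage at normal density before seeding an experiment.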